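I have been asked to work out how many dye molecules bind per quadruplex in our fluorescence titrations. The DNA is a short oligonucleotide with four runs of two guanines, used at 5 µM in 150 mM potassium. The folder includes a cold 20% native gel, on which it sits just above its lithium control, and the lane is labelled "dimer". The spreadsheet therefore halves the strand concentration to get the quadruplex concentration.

A band's position reflects shape as well as strand number. Loop topology matters so much that a two-tetrad monomer, the anticlockwise chair, can trail unfolded DNA and land among multimers. Lithium controls also run slightly fast. If that label is wrong, my dyes per quadruplex will come out doubled, so I need an independent count.

After about two weeks of cold equilibration, I will record imino proton NMR. Eight peaks with several above 12.0 ppm would suggest a monomer, while signals mostly below 11.7 ppm would suggest multimers. In D2O, a two-tetrad monomer should lose them immediately, whereas multimers keep some overnight. I will also dilute DNA and potassium tenfold, separately, because monomer peaks gain relative intensity.

What I need is the state at 5 µM, where multimers seen by NMR may be negligible. I will therefore heat and cool near that concentration at 0.2°C per minute, reading 295 nm. Hysteresis would indicate multimers, and its absence would support a monomer without proving it.

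The slow chair rests on few assignments, so I won't presume that fold either. The divisor stays blank until these checks agree.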